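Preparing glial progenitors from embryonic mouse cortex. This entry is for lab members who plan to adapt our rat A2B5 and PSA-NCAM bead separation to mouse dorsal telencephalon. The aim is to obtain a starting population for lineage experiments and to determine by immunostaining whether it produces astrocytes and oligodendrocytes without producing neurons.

In embryonic rat dorsal telencephalon, this sort yields mostly neurons, because some neurons there carry A2B5. A week of selective culture reduces them below detection by staining. Neither finding is established for mouse, so treat the purity of your fraction as unknown until stained.

1. Collect the A2B5+/PSA-NCAM− fraction and immediately stain an aliquot for βIII-tubulin. This matters most, because rechecking the sorting markers cannot reveal neurons that share them. Skip steps 2 to 4 only if neurons are rare.

2. Plate on fibronectin/laminin in DMEM-F12 with Bottenstein–Sato additives and 10 ng/mL bFGF. The rat neurons survive poorly in this medium. Do not replace bFGF with PDGF-AA, which preserves them.

3. Maintain the culture for seven days and passage it twice, allowing time for neurons to be lost while progenitors expand.

4. Stain another aliquot to establish what remains. Look for loss of βIII-tubulin with retention of A2B5, nestin and Sox2. If neurons persist, the first thing to try is one more passage.

5. Replate in bFGF for two days, setting up three parallel cultures so that each fate is tested on the same population.

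6. Differentiate for six days. Give one culture 2% FBS to test for GFAP+ astrocytes. Give the second 1 ng/mL PDGF-AA, 49 nM T3 and 45 nM T4 to test for GalC+ oligodendrocytes. Give the third 10 ng/mL NT-3 and 100 nM retinoic acid to test for neurons.

7. Run freshly isolated, unsorted cells in the NT-3 condition too, since they show that the medium supports neurons.

Release the preparation for lineage work when it makes both glial types and neurons appear only in the unsorted control.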